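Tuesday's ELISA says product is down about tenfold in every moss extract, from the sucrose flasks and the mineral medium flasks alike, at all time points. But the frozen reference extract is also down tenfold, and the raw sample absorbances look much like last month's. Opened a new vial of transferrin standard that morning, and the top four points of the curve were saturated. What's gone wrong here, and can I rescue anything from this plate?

The new standard is probably about ten times too concentrated, through a dilution slip or a different stock concentration, so everything reads tenfold low.

1. Check the vial's label, reconstitution volume and dilutions. If you find the error, correct the concentrations and refit without the saturated points. Keep samples within the remaining range, provided enough points remain and the reference returns to its usual value.

2. Otherwise, scale the in-range results to the reference extract's established value and treat them as provisional.

3. For final numbers, rerun retained extracts with fresh dilutions of the new standard beside an old or independent one, which will also confirm the cause.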